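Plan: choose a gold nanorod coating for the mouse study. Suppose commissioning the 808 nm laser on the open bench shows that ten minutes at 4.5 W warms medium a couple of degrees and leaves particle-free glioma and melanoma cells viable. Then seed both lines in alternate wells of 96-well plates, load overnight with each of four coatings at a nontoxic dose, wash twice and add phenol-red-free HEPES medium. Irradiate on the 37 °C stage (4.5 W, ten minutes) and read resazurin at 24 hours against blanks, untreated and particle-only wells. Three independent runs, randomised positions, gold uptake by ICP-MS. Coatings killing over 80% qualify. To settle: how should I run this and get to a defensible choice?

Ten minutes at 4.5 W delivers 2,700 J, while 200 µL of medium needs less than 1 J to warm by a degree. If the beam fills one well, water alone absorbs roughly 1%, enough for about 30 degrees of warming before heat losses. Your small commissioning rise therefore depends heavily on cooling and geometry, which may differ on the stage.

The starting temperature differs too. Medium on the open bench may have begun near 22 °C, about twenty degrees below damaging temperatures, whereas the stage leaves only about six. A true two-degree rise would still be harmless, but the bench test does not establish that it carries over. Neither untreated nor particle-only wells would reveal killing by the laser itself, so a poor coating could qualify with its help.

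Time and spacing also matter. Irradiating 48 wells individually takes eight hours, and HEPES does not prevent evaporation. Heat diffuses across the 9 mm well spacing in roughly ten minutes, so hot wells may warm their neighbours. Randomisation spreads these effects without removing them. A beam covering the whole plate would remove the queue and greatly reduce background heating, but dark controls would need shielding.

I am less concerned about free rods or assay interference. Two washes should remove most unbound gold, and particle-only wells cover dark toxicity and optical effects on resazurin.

What, then, would show that the power is safe on the stage? A temperature reading would not be enough. A probe reports the medium around it, while the cells lie on plastic directly in the beam and may run hotter. Local heating that was harmless from 22 °C could be lethal from 37 °C, even with the medium reading 39 °C. Survival of particle-free cells must therefore set the power. With less than a third of the thermal margin left, the tolerable setting could be severalfold lower, and it may differ between the lines.

I would make two changes. First, before comparing coatings, irradiate particle-free cells of each line for ten minutes on the 37 °C stage at 0, 0.5, 1, 1.5, 2 and 2.5 W, using the final plate and volume. Read them at 24 hours and choose a power below the first decline in the more sensitive line, with at least 90% viability across three runs. Second, screen at that power in small batches with empty wells between samples, each batch spending under an hour on the stage and carrying laser-only wells alongside your other controls. A coating then qualifies if it kills over 80% while those controls stay healthy.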